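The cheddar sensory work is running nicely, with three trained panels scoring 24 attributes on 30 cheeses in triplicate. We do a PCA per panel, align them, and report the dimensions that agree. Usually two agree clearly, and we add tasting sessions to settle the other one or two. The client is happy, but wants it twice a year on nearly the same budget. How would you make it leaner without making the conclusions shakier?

I'd replace the extra sessions with a joint analysis. Each separate PCA absorbs its own panel's noise, so shared dimensions can disagree even after alignment, and you may be paying to settle that noise.

Standardise attributes within panels and fit common and cluster-specific simultaneous component analysis, with each panel as its own cluster. Keep your usual three or four dimensions and force progressively more to have identical loadings. Report as shared those that are interpretable and cost little explained variance to constrain. Reliability with only three panels is uncertain, and similar dimensions can pass as identical, so check that past rounds give the same answer with and without their extra sessions.

Test further cuts on the data you already have:

1. Rerun the analysis with each pair of replicates. If the map and client conclusions hold, move to duplicates, which saves a third of the routine tasting.
2. Map the cheeses by multiple factor analysis, bootstrapping assessors for confidence ellipses. This pools the panels while still showing disagreement.
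3. Leave out each panel in turn, using duplicates. If any two give the same answer, two panels in duplicate twice a year need eight servings per cheese per panel seat, against nine now.
4. Remove attributes that are redundant or never discriminate, unless the client values them. This mainly saves fatigue.

If all three panels prove necessary, keep them in duplicate and make the second round about 15 cheeses, covering new or changed products plus four or five anchors spanning the map. That matches your present tasting load.

Protect the calibration sessions and reference standards, because cheddar matures and panel drift can look like product change. Offer any unresolved dimension as provisional, with extra sessions priced separately if a decision depends on it.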